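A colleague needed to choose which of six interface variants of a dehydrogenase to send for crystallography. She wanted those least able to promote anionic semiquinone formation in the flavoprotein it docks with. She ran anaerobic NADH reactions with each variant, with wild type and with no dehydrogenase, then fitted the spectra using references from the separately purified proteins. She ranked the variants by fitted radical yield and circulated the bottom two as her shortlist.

The shortlist assumes that semiquinone has the same spectrum in every complex. Docking can lower its absorbance while promoting its formation. An effective variant could therefore rank below one that hardly binds, and reference spectra from separate proteins cannot correct this.

The ranking should rest on electron paramagnetic resonance (EPR). She should freeze equivalent endpoints for all variants, wild type and the partner-free reaction, plus resting protein as a background. Double integrals become concentrations through a 5–80 μM semiquinone calibration recorded under the same nonsaturating conditions. If those standards are incompletely converted, she needs an independent spin standard.

She should also measure how each variant affects the optical signal. This means preparing semiquinone by anaerobic dithionite titration to maximal 377 nm absorbance, adding the variant at assay concentration without further reductant, and comparing with the dilution-adjusted sum of their spectra. A prompt decrease with spins preserved and the partner unreduced points to binding.

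Such masking has been shown for just one pair. If her mixtures match their sums across the relevant redox states, the original fits remain usable.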